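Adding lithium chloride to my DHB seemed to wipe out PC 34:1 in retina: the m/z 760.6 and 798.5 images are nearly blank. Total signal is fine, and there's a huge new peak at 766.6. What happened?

Your PC 34:1 is still there: m/z 766.6 is its lithium adduct. The peaks at 760.6 and 798.5 are the protonated and potassiated forms, and lithium binds the headgroup strongly enough to outcompete both. The sodium adduct at 782.6 has probably faded too. With total signal intact, this is just what successful lithium doping looks like.

To carry on with these data:

1. Plot 766.6 (calculated 766.593). It should show broadly the same retinal layers as 760.6 in an undoped section. It may differ from the old 798.5 image, which partly reflected local potassium.
2. Update your mass list. Lithium adducts sit 6.008 above the protonated ion, 15.974 below the sodiated ion and 31.948 below the potassiated ion. Expect PC 32:0 at 740.6, PC 38:6 at 812.6 and PC 40:6 at 840.6. Finding those shifted too is the quickest confirmation.
3. Add lithium adducts to your annotation search, or the software may mislabel them as other protonated lipids. Update any lock masses or normalization peaks that relied on the old adducts.
4. If you want formal confirmation and have MS/MS, fragment 766.6. Losses of 59, 183 and 189 give 707.5, 583.5 and 577.5, characteristic of lithiated PC. Weaker fatty acid losses identify the chains.

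You'll also see a small peak at 765.6, roughly 8% of the main one. That is expected from lithium-6, so take care that deisotoping doesn't pick it as the monoisotopic peak or report it as another lipid.

I'd keep the recipe if you wanted simpler adduct patterns or more informative fragmentation. Just hold the lithium concentration and matrix application constant across sections. If you need to compare intensities with your earlier undoped runs, use plain DHB for that and save lithium for identification on adjacent sections.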